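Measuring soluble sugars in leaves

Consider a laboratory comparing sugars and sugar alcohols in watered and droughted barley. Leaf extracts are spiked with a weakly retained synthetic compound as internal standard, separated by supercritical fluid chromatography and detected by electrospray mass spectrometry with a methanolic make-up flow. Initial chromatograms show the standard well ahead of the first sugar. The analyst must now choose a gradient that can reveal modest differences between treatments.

Choose the initial modifier percentage to suit the first analyte. Beginning at 1% or 2% gives the standard more retention, but delivers it to the source in a mobile phase consisting largely of CO2. The spray may then pulse, even with make-up solvent, so that identical injections give different areas at the same retention time.

Because every sugar is divided by the standard, every result inherits this noise. For independent errors, relative standard deviations (RSDs) combine as

RSD(ratio) ≈ √(RSD(sugar)² + RSD(standard)²).

A standard three times as variable as the sugar thus roughly triples the scatter. The following procedure guards against this.

1. Run a survey gradient ending at 50% modifier. A useful first system is a hybrid-silica diol column at 40 °C with 20 mM ammonium formate in methanol, although it may miss some organic acids and amino acids if the panel is extended.
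2. Convert the first analyte's retention time to a modifier percentage, taking account of the gradient delay.
3. Set the start a few points lower. An analyte needing 20% suggests a start near 16%. The gradient also becomes shorter.
4. Inject spiked leaf extract about six times at this setting and six at a lower one. Tabulate RSDs for the standard's raw area, the sugar areas and the ratios. Suspect pulsing when only early peaks vary, especially if their UV areas, where measurable, do not.
5. Verify that early analytes are resolved and the standard is separate from the solvent front. Replace a standard that runs in the front or degrades precision with one eluting among the sugars. A native compound such as glucose must be used in isotope-labelled form.

The gain from a higher start is not well established, and not every column or interface is affected, so step 4 is essential. The procedure does not apply to UV-only detection or to analytes that require low modifier levels for separation.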